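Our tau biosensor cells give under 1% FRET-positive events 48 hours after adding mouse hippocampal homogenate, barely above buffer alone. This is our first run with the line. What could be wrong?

My best bet is delivery, if you added the homogenate without lipid, since naked seeds enter these cells inefficiently. Try 5 to 10 µg of clarified lysate protein with about 1 µL of Lipofectamine 2000 per 96-well, complexed in Opti-MEM for 20 minutes. Treat at 60% confluence and read at 72 hours.

Alongside, run lipid alone and a known positive, such as sonicated tau fibrils or aged PS19 brain. If only the positive works, your tissue probably has little seed, as expected from young or wild-type mice. Sonicate, titrate upwards until toxicity appears, or enrich the sarkosyl-insoluble fraction.

If the positive fails too, look under the microscope. Visible puncta point to cytometer settings, so check 405 nm excitation, roughly 525 nm emission and compensation. Without puncta, try fresh lipid and earlier-passage cells.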